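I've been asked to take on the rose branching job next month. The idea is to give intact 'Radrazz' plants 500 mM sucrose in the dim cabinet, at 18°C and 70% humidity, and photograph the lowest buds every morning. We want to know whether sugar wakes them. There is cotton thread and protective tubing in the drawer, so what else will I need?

The thread won't suit this dose. From 300 mM upward, evaporation leaves sugar crystals along a wick despite protection. That may or may not cut delivery, but I couldn't tell unresponsive buds from underfed ones.

I need small reservoirs instead. I'll trim the neighboring leaf to its two innermost leaflets, dip the cut rachis (its central stalk) immediately, and keep it submerged. I also need ¹³C-sucrose, at about 3% of the sugar. Before believing any negative, I'll check stems on days four and eight for enrichment over plants fed water that way.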